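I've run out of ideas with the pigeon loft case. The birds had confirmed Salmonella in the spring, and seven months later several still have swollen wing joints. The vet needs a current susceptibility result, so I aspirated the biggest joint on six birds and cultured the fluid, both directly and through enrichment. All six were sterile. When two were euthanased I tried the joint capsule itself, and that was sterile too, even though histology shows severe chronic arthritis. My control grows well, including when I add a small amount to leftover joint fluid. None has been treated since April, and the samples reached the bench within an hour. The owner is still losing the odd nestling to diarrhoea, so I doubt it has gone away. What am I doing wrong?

Your technique looks sound, but you are probably sampling a site that no longer holds live Salmonella. Arthritis can persist long after a joint has cleared, and your negative enrichments, sterile capsules and successful spike all fit that. The loft may well still be infected, so I would look for the isolate in these places:

1. Sick or freshly dead nestlings are your best bet. Have the owner chill the next untreated casualty and deliver it within a day. Culture liver, spleen, heart blood and any yolk remnant, opening the intestine last.
2. Pooled droppings let you start today. Shedding is intermittent, so collect over five days from each loft section, with separate pools from nests and parents that have lost young. Add loft dust or boot swabs.
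3. Adult organs can reveal carriers. If you kept the two carcasses, try liver, spleen, gonads and intestine.

Plate organs directly on blood agar and MacConkey as well as enriching them. Pre-enrich droppings 1:10 in buffered peptone water for 18 hours at 37°C, then use Rappaport-Vassiliadis at 41.5°C and tetrathionate or selenite at 37°C for 24 hours. Subculture to XLD and a chromogenic agar, which helps catch atypical colonies. Run susceptibility tests on isolates from several sources and have one serotyped. Pigeon strains are usually Typhimurium variant Copenhagen, so a negative O:5 reaction is expected.

If three rounds of droppings a week or two apart and several nestlings are negative, run PCR on the enrichment broths and investigate other causes of the diarrhoea, including E. coli, Spironucleus, coccidia, rotavirus, adenovirus and circovirus. Fix nestling tissues, including bursa, from the start so you have that option.

Meanwhile, the spring isolate, if stored, gives only a provisional guide because treatment may have selected for resistance. Tell the vet that antibiotics are unlikely to reverse these joints, so those birds need assessing for pain relief and welfare.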